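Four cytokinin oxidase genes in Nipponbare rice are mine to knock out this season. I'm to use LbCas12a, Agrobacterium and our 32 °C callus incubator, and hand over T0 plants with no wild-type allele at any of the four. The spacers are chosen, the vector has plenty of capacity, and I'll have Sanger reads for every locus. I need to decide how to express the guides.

The easy build is a compact array, leaving Cas12a to separate the guides. But with just a ribozyme at each end, such an array can give poor editing even when it has a strong Pol II promoter to itself.

My first choice is therefore four hammerhead–crRNA–HDV units, joined by Golden Gate, behind a maize ubiquitin promoter that drives only the guides. That design makes nearly all lines biallelic at four targets. I want both the separate promoter and the individual ribozymes, as either alone falls short, for reasons that aren't known. I can afford the extra length.

Still, the ranking comes from one set of guides, and not every lab gets the same result. I'll run the compact array alongside with my own four spacers, take 30–60 independent lines from each, and tally those whose reads show all four loci biallelic.

Two poor tallies will send me to single-guide tests and checks of the nuclease and incubator temperature. Otherwise, I'll commit to the individually flanked guides if they clearly lead, and to the array if they don't.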